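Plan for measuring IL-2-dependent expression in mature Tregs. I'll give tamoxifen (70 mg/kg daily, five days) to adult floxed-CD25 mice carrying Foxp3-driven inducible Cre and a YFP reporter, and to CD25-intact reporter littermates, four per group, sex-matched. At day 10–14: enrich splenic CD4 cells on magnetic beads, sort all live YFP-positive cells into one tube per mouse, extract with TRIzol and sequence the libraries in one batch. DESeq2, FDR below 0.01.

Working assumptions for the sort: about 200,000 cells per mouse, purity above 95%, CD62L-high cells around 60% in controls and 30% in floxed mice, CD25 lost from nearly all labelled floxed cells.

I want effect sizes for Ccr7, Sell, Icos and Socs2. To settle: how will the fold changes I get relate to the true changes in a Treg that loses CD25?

Tamoxifen labels both resting and effector Tregs, and nearly all labelled floxed cells lose CD25, so escapers should dilute the effects only slightly. Over the next 10–14 days, however, cells can die, leave the spleen or change state. Resting CD62L-high Tregs depend particularly on IL-2, and any that disappear contribute no RNA. The sort pools the remainder, extraction erases their identities, and DESeq2 normalises library size without correcting for the mixture.

The comparison is therefore between a 60:40 and a 30:70 mixture of resting and effector cells. If Sell were confined to resting cells, it would halve with no regulation in any cell. Taking a fivefold subset difference as a rough illustration, resting-enriched Ccr7 would read 2.2/3.4, or 0.65 of control, while effector-enriched Icos would read 3.8/2.6, or about 1.5. These shifts are as large as plausible real effects, and they could pass the FDR threshold because they recur in every mouse. Some of the shift might reflect true conversion of resting cells, but pooled RNA cannot distinguish that from selective loss.

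The fold changes will thus combine regulation with composition. Sell and Ccr7 will probably look more reduced, and Icos more increased, than they are within a cell, possibly with no true change at all. Socs2, a direct STAT5 target, should show a real fall, although its size may also be distorted. CD62L-high and CD62L-low YFP-positive cells should be sorted separately, giving roughly 60,000 or more per fraction, and genotypes compared within each. An earlier time point, before proportions shift, would best test Sell, since CD62L defines the gate.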